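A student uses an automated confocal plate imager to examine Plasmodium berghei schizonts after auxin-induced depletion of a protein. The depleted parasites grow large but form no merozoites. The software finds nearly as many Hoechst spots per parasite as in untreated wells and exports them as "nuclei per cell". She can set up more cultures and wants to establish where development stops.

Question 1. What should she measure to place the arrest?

Answer 1. She should count nuclei on Giemsa smears and Hoechst foci on the imager as two separate measurements, then add DNA content from the same cultures.

She makes thin smears every two hours until after the untreated parasites mature, so that a delay will show, and scores nuclear bodies and merozoite formation separately. At a matching late time, she stains an aliquot with Hoechst 33342 for ten minutes at 37°C and counts foci. By flow cytometry, she compares the schizonts' Hoechst histograms and mean intensities.

Both counts go into bins of 2–5, 6–10 and more than 10. Mature controls typically make 12–13 merozoites, so the top bin generally requires the last division. She can begin with 100 schizonts per stain and condition in each of three independent experiments.

Question 2. Why is the confocal count insufficient, however sharp the images?

Answer 2. Chromosomes separate inside an intact nuclear envelope, and the last nuclear division accompanies segmentation. An unsegmented parasite can therefore carry distinct DNA spots within one nucleus. If only that division fails, the software may report up to about twice the number of nuclei seen with Giemsa. Better optics cannot reveal an unstained envelope.

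Question 3. How should she interpret the results?

Answer 3. She first checks that the stains roughly agree in segmented controls, since a mismatch there indicates a scoring problem. She then compares depleted with untreated parasites within each stain.

Normal DNA content with many foci but few Giemsa nuclei suggests segregation without the final division. Two low counts suggest incomplete replication if DNA is low, or impaired segregation if it is normal. Normal values throughout point to segmentation alone.

Evidence for this interpretation is limited, and Giemsa can merge crowded nuclei. She should report both counts and image the envelope before declaring that division failed or finished.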